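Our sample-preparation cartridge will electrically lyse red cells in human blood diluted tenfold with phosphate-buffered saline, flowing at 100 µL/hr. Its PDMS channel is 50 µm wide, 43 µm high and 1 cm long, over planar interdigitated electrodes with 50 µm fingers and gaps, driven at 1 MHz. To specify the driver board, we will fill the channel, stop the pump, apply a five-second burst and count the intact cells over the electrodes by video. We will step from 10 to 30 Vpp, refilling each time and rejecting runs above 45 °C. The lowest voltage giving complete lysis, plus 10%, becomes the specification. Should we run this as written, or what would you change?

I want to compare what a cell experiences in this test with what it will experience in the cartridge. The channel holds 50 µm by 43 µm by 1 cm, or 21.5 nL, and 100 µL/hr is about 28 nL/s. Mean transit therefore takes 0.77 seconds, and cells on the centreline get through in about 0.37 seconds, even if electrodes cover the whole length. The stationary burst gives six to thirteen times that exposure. When the burst begins, though, the field pushes on cells as well as charging their membranes. At 1 MHz the saline polarises more readily than they do, so they are repelled from the intense field at the electrode edges. With the pump off, they can collect over the finger centres, where the field is weak, and stay there. With it on, they are swept across successive edges. My comparison of times therefore says little about the dose received.

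I cannot calculate from this how protective those resting places are. It has been found only by experiment, and on limited evidence, that stationary cells can remain intact at voltages that destroy all the flowing ones. Restarting the pump at a voltage that left survivors would reveal the difference.

I would find the threshold in continuous flow at 100 µL/hr, because the stopped test is likely to demand too much voltage or never reach complete lysis. Take the lowest setting at which intact cells keep entering but none leave, and add 10%. Keep the 45 °C limit, and confirm that cells reappear when the power is off.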